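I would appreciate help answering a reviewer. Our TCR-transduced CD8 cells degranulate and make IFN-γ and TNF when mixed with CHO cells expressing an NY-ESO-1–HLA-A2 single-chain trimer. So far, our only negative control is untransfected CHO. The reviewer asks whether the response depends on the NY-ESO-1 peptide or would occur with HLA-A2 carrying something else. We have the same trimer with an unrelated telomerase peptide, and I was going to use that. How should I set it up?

Use the telomerase trimer as you intended. Choosing a control becomes difficult when it must keep the cognate peptide and still escape the TCR. That requires a heavy-chain mutation, and the popular K66A can leave activity while lowering expression, so one would start with V152E and validate it. Your reviewer is asking what happens when the peptide changes. An unrelated peptide on an unchanged heavy chain tests exactly that.

1. Confirm that the two plasmids differ only in the region encoding the peptide, so that the promoter, linkers and heavy chain cannot explain a difference.
2. Transfect the same CHO stock with each plasmid and stain for surface HLA-A2. Peptides can affect trimer stability, so sort for overlapping expression if the levels differ.
3. Prepare replicate wells of NY-ESO-1 targets, telomerase targets and untransfected CHO cells. Add the transduced T cells at one fixed ratio, and include wells of T cells alone.
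4. Run untransduced T cells from the same donor against those targets. This reveals any response to HLA-A2 from the donor's own receptors.
5. Coculture for about three hours with CD107a antibody and your usual secretion inhibitors, then stain for IFN-γ and TNF. Measure target HLA-A2 on the same day.
6. Gate on live CD8 cells, selecting those with the introduced TCR in transduced samples. For each marker, subtract the percentage positive with untransfected CHO from the percentage positive with each trimer.
7. Repeat with independent donors, and plot the paired values beside the HLA-A2 staining.

If NY-ESO-1 targets activate the cells while equally bright telomerase targets leave them at background, you can report that the response depends on the peptide. One unrelated peptide cannot exclude every cross-reactivity, but it answers this request, and you need no new construct.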